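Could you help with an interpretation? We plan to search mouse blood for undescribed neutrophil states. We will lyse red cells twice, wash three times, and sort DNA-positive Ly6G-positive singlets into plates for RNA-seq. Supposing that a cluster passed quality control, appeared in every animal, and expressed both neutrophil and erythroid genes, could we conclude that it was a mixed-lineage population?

That conclusion requires everything in a well to have come from one cell. An instrument that cannot resolve close neighbours reports them as one object with the properties of all of them. Microscopists counting silica nanoparticles in cells face this, since even a small, tidy fluorescent spot can conceal several particles.

Your equivalent of the spot is the droplet. A neutrophil accompanied by a young red cell still presents just one nucleus, and yields neutrophil transcripts plus abundant globin. You could therefore name a population that doesn't exist. Finding it in every mouse wouldn't help, because every sample gets the same preparation.

Two lyses, three washes and a singlet gate can leave globin in around four of every ten acceptable wells, occasionally at very high levels. Co-sorted red cells are the probable source, although that is unconfirmed.

Give every well a score from its mean log-normalised expression of Hba-a1, Hba-a2, Hbb-bs and Hbb-bt. Look for separate peaks in which all four rise together, and divide them into tiers. Keep recognisable neutrophils with sufficient other reads, and test expression with tier as a covariate. Pursue only states that don't follow the tiers and that persist among globin-free wells.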